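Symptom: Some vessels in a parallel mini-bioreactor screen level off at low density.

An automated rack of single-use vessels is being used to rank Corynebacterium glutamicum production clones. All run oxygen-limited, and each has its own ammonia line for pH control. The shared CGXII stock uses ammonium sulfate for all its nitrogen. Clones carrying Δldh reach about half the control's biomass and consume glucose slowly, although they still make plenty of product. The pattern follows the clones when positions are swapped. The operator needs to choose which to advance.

Most people would raise the stirrer speed or drop these clones, assuming that they cannot regenerate enough NAD+. Extra oxygen may reduce production, however, and dropping them may lose the best strain. Check the medium first. This stock has no urea, and adding it can bring Δldh growth close to the parent's.

Each controller delivers ammonia in response to acid, so low-acid clones receive less nitrogen. Urea also releases CO2, which might support NAD+ regeneration through succinate. Adequate residual ammonium is therefore no reason to skip the test.

1. Shortlist clones by titre divided by dry biomass at a common time. Check absolute titre too. A poor grower that makes almost nothing is not worth rescuing.
2. Assign replicate vessels to parent and candidate, each with and without 5 g/L filter-sterilised urea. Keep the ammonium sulfate. Connect acid, because pH may climb early.
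3. Use identical stirring, gas flow and fill volume. Probes that all read zero do not demonstrate equal oxygen supply.
4. Log ammonia delivery, and measure residual ammonium, organic acids and amino acids. Estimate dosed nitrogen in g/L as 14 × (lactate + acetate + 2 × succinate), with acids in mol/L.
5. Look for growth and glucose uptake approaching the parent's while the product advantage persists. Recheck succinate and acetate, which may now exceed parental levels.
6. Compare the recovered clone and parent in fed-batch, both in the supplemented medium. Select on titre, yield and volumetric productivity, expecting a narrower margin than in step 1.
7. If the cause matters, test equivalent ammonium and bicarbonate additions separately.

The evidence for this remedy is thin and covers only Δldh, with one product in one background. The mechanism is unproven and the dose has not been optimised, so let step 2 decide for your clones. For a new product, also try several oxygen levels.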